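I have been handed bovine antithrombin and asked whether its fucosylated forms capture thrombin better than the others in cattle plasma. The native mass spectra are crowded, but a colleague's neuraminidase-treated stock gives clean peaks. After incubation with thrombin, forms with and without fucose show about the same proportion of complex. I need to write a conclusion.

Writing "fucose makes no difference" could miss a real effect. Fucose survives neuraminidase, but may act through the sialylated tips, as it appears to in human alpha-1-antitrypsin M1V. I cannot assume either outcome for this protein.

I will give untreated and fully desialylated aliquots the same substoichiometric thrombin dose, in three independent experiments. For resolved pairs 146 Da apart, I will divide the fucosylated form's complex/free intensity ratio by its partner's. If that quotient changes with digestion, each preparation needs its own reference. If untreated peaks remain unresolved, my conclusion covers only desialylated antithrombin.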